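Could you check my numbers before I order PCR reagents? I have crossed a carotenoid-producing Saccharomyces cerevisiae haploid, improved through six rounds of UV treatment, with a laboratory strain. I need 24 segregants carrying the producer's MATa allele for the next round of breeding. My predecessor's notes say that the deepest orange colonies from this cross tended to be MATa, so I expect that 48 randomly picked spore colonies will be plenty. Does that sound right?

Measure the MATa fraction before ordering. Repeated UV treatment can leave rearrangements and harmful mutations that kill spores, making linked alleles scarce however randomly you pick. The orange colonies show, at most, enrichment among good producers, and MATa could still be a minority overall.

Type 50–100 viable segregants from this cross, chosen regardless of colour, to estimate that fraction, p. Expect to type 24/p, which is 96 if p is a quarter. For about 95% assurance, use the smallest n satisfying np − 1.645√(np(1−p)) ≥ 23.5.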